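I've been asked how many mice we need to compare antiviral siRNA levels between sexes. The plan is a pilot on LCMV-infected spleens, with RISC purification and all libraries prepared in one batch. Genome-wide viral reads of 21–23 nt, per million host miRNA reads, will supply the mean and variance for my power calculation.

Differences between preparation batches needn't worry me, since there is only one. But the endpoint identifies a molecule by a single measurement, so anything coinciding with it gets added in. Arginine assays suffer this when a peak from unwashed glass vials emerges at the same time, and dilute samples read high.

My extra peak would be LCMV's abundant 5′-end fragments, which carry a non-templated G and seem largely independent of Dicer. They come through RISC purification, and although most are 20 nt, some reach 21. I could power the experiment to compare the wrong RNA.

So the counting comes before the mouse numbers. I'll allow three soft-clipped bases, include them in length, and put terminal reads with the added G in their own column. Other terminal reads stay, as likely siRNAs cluster there. The unflagged 21–23-nt counts will go into the power calculation.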